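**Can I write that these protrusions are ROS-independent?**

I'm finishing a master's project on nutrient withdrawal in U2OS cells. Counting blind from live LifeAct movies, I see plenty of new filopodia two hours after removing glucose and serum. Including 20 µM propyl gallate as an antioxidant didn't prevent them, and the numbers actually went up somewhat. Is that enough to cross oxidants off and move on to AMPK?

**Best answer:** People usually expect any antioxidant to block a ROS response, but some merely exchange one oxidant for another. Propyl gallate likely acts as a superoxide dismutase mimic here, supplying extra H₂O₂, the very signal for filopodia. That explanation is unproven, so run three comparisons before moving on.

Add catalase (60 µg/mL) during starvation to remove extracellular peroxide. Expose fed cells to H₂O₂ (0.2 mM, two hours). Finally, combine catalase with propyl gallate in starved cells. If catalase suppresses induction, peroxide imitates it, and your increase disappears, the evidence favors H₂O₂ dependence.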